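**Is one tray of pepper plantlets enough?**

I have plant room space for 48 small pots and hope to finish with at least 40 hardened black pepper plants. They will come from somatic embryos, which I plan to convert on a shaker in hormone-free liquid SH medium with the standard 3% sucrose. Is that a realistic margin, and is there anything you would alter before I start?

**Best answer**

That recipe leaves you short. Sucrose-converted pepper has feeble taproots, and you should expect to lose roughly half during hardening, even with an added rooting stage. Conversion in 3% glucose produces stout, branching taproots, and almost every plant survives. This is established for Karimunda and Sreekara, and is a sensible first choice for other cultivars.

Keep 1% sucrose for multiplication, which nearly stalls in 3% glucose. Give the embryos 30 days in liquid SH with 3% glucose, changing it halfway, and then plant straight into your 48 pots, bagged for 15 days.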